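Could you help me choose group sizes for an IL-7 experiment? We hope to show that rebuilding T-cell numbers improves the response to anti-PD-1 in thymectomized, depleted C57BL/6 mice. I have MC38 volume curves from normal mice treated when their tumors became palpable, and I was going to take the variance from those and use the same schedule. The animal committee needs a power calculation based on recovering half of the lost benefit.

Establish that there is lost benefit to recover before calculating anything. On your schedule, even severely depleted mice can respond, and extra animals cannot reveal a rescue where there is no deficit.

Pilot antibody against isotype in sham and depleted mice at a range of sizes that includes 100–200 mm³. Whether normal mice respond at that size varies among laboratories. If the hosts separate, build on that setting. If even shams fail against advanced tumors, chemoradiotherapy may open a gap, probably by releasing antigen so that lymph node expansion becomes the bottleneck. The evidence is narrow, so run this as a second pilot.

1. Prepare hosts with 200 µg intraperitoneal anti-Thy1.2 one week before thymectomy. After six weeks of recovery, verify T cells under 20% of normal.
2. Place 100,000 MC38 cells subcutaneously in the thigh.
3. When length × width²/2 reaches 100–150 mm³, randomize within hosts to anti-PD-1 or isotype.
4. On that day, day 0, treat everyone with 12 Gy locally, body shielded, and one 4 mg/kg intraperitoneal cisplatin dose.
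5. Administer the antibodies intraperitoneally at 10 mg/kg on days 2, 5 and 8.
6. Record volumes three times weekly to the approved endpoint. Estimate the host × treatment × time interaction from a mixed model of log volume.

You want shams to regrow after chemoradiotherapy and clearly benefit from anti-PD-1, while depleted mice do not benefit. No sham benefit makes the setting unusable, and equal benefit calls for a more demanding one. Disclose each setting tried.

Then simulate power for an IL-7 × antibody × time effect half as large as that interaction, using the pilot's variances and trying smaller effects too.

Budget separate mice for days 6, 9 and 12. Split tumor CD8 counts by PD-1 status, since bystanders can maintain the total, and count CD44-positive, PD-1-positive CD8 cells per draining node, since percentages can hold as numbers fall. Any rescue would apply to blockade after chemoradiotherapy.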